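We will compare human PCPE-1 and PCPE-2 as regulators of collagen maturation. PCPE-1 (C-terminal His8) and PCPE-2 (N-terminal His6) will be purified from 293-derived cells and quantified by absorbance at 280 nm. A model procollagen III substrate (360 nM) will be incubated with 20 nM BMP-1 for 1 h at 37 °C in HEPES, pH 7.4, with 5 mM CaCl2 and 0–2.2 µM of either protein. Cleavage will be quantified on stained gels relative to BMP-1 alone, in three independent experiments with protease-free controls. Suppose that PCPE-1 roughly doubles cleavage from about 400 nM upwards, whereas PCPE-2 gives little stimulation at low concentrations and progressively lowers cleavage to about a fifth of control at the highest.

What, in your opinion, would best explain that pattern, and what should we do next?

I'll start with the proteins as they leave the cells. Could the different tag positions explain the contrast? An N-terminal tag near the CUB domains might weaken substrate binding and reduce stimulation. But an inactive protein would leave cleavage at control levels, and a short tag would have to create a new activity to remove four fifths of it. That seems unlikely. Zinc capture by the tag is also a poor explanation, since His8-tagged PCPE-1 stimulates over the same range.

Next come purification and dosing. Absorbance errors would shift the concentration axis without reversing the effect. Salt or imidazole carried in with the stock could inhibit progressively, but exchanging both proteins into the same buffer and matching volumes removes that concern.

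In the reaction, PCPE-2 could bind the substrate, bind the protease or be cleaved itself. PCPE-1 plateaus near one molecule per substrate, as I'd expect for an enhancer that binds procollagen. PCPE-2 keeps inhibiting as it rises to about sixfold over substrate and 110-fold over enzyme. That fits a separate interaction with BMP-1, although weak, obstructive substrate binding could look similar. Substantial cleavage of PCPE-2 should show as fragments on the gel, and the protease-free controls should reveal substrate loss to contaminating proteases.

I think PCPE-2 really inhibits this reaction, most likely by binding BMP-1 and overriding any weak enhancement. Next I would titrate both proteins against BMP-1 using a short fluorogenic peptide and an unrelated protein substrate such as chordin. Inhibition across substrates would point to the enzyme, whereas inhibition confined to procollagen would favor substrate masking. I would then measure PCPE-2 binding to BMP-1 and procollagen directly, compare those affinities with the inhibitory concentrations, and map the activity using isolated CUB and NTR regions.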